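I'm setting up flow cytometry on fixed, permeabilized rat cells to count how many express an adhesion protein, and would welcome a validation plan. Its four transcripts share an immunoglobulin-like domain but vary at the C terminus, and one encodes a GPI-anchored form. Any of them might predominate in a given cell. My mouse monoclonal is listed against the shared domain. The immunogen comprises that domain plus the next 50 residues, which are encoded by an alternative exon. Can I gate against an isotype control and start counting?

An isotype control can't tell you whether a negative cell contains a form your antibody misses. The antibody may bind any part of its immunogen, including those 50 residues. A fly Mmp1 monoclonal misses one isoform in fixed-cell staining as well as on blots, while detecting another besides its immunizing form. Treat that as a risk for your rat protein and check it as follows.

1. Translate the four transcripts and group identical proteins, so that you don't build the same construct twice.

2. Align each distinct protein with the complete immunogen. Expect detection of those containing all of it. Mark every partial match as uncertain, including forms with only part of the alternative sequence. Even a long match can lack the binding site.

3. Since any form could affect your count, express each uncertain one separately with a FLAG tag in cells lacking the protein. Include the immunizing form and untransfected cells.

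4. For the GPI-anchored form, first try inserting 3xFLAG just upstream of the anchor signal. In fly Mmp1-PC, that position gives stable, active enzyme, whereas a C-terminal tag destabilizes it. You will need to check that it works in your protein.

5. Fix and permeabilize exactly as you will for the real samples. Stain with the monoclonal and rabbit anti-FLAG in separate channels, with single-stain controls. Gate on FLAG-positive cells and examine their monoclonal signal.

6. Read a tag-only population as an expressed but unrecognized isoform, and confirm expression with a common-domain antibody. If there is no tag signal either, fix the expression before judging recognition.

Sequence shared only by the detected forms gives you a candidate epitope, though it won't prove where the antibody binds.

If all forms stain, begin counting. If one is missed, describe this clone as isoform-selective and count expressing cells with an antibody raised entirely against shared sequence.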